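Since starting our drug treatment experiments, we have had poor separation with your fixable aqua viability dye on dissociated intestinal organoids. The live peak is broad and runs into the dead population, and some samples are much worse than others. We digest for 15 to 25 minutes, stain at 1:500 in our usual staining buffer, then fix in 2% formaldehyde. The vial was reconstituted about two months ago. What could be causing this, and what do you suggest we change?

My first suspect is the staining buffer, if it contains BSA or serum. The dye reacts with amines, so protein or Tris consumes it and leaves dead cells dimmer. Wash twice in plain PBS, then stain in PBS for 20 to 30 minutes in the dark, diluting the dye just before use. Keep cell numbers consistent, and wash with protein-containing buffer before fixing. Titrate from 1:250 to 1:2,000, since 1:500 may be too bright in PBS.

Because this began with the treatments, the drug may also be raising the live peak. Some compounds fluoresce in the aqua channel, and stressed intestinal cells are often autofluorescent there. Suspect this if the worst samples have the highest doses. The fix is a near-IR fixable dye, where background is much lower.

Variable digestion could also explain the bad samples, as damaged cells take up intermediate amounts of dye. Use the shortest fixed time that gives single cells, pipette gently, include DNase I and 10 µM Y-27632, then quench, chill and filter. Remove residual matrix with cold washes beforehand.

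The dye may have weakened too, since moisture hydrolyses it and two months is long for a repeatedly opened vial. Reconstitute a fresh one in anhydrous DMSO and store single-use aliquots desiccated at -20°C. Your fixation should be fine.

To separate these in one run, fix vehicle and top-dose cells without any dye. A shift in aqua means drug fluorescence or autofluorescence. Alongside, stain a mix of live and heat-killed cells (65°C for 5 to 10 minutes) with old and fresh dye, each in PBS and your usual buffer, and compare 15 and 25 minute digests of untreated organoids. If only treated samples still smear with fresh near-IR dye in PBS, you are probably seeing dying cells, which cleaved caspase-3 staining or an earlier harvest would help confirm.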